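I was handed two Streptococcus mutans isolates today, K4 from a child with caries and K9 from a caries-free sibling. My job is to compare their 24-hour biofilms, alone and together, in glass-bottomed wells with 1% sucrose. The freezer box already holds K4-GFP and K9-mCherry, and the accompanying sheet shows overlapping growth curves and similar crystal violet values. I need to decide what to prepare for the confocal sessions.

If K9 forms clumps, what could I conclude? Very little yet, because an mCherry construct can aggregate one clinical isolate and leave the next unchanged. That rests on sparse evidence, and the protein itself may not be responsible, but my sheet of bulk readings cannot rule it out.

So my first task is to build K4-mCherry and K9-GFP. I'll grow the four labeled strains and two parents separately on three independent occasions, taking five stacks per well. A spectrally distinct counterstain will let me compare all six, and fluorescent dextran will show glucan.

I'll score lawn versus aggregates, coverage, aggregate size and thickness. Anything consistently further from its parent than replicates are from each other is out, including a green strain.

If only K9-mCherry fails, my pair becomes K4-mCherry and K9-GFP. If nothing fails, I'll run both pairings, and if no pair survives, I'll change vectors. Only then will I mix 1:1, holding total inoculum constant, and compare each partner with that same labeled strain alone.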